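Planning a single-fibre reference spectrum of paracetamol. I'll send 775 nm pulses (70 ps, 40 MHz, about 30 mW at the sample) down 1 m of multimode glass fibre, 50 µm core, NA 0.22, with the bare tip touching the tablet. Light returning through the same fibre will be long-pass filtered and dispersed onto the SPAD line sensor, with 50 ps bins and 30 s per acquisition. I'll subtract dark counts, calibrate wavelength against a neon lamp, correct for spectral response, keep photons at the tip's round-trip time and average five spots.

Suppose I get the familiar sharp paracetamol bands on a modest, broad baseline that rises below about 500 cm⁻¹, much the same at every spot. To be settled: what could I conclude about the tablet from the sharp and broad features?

I first have to treat the fibre as a sample too, because a metre of illuminated glass generates plenty of Raman light. Gating rejects most of the directly backscattered part, leaving roughly the last centimetre or two. But forward-scattered Raman light travels alongside the pump, separating by only picoseconds over this length. It reflects from the tip, or scatters back from the white tablet, and arrives inside my gate.

Is that enough to matter? A bare glass-air face reflects about 3.5%, and touching a rough tablet will not remove that reflection. This makes the returned light roughly equivalent to several centimetres of glass, against perhaps a few hundred micrometres of effectively sampled tablet. Paracetamol scatters much more strongly, but that length advantage could easily supply a modest baseline. Silica also has a broad band near 440 cm⁻¹ that falls away above about 500 cm⁻¹, matching the shape described. Dark subtraction, response correction and averaging all leave it in place.

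I could suspect tablet fluorescence or amorphous material, but neither is needed to explain this shape, and the same baseline at every spot is just what the fibre would give.

I would conclude that the sharp bands identify crystalline paracetamol, while the broad feature is most likely fibre silica and cannot be assigned to amorphous content, excipients or fluorescence. Before using this as a reference, I would record an identically gated blank on a diffuse, Raman-quiet surface such as roughened aluminium, then scale and subtract it. A blank in air would miss the light returned by the tablet.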